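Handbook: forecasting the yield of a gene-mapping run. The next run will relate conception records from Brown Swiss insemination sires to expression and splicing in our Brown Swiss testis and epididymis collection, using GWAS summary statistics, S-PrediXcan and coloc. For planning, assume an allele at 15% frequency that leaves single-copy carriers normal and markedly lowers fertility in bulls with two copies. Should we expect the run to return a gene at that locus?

The default run uses additive statistics, which keep only about a quarter of this allele's chi-square signal, so it may miss the locus entirely. Expect a stronger peak with recessive coding, which can supply genes despite the dosage models. Start as follows.

1. Add tests of each homozygote against all other bulls, because either allele may be recessive. Exclude sparse data by requiring minor allele and tested homozygote frequencies above 0.5%.
2. Retain the lower-P recessive test per variant. Negate reference-homozygote effects to keep directions consistent.
3. Give S-PrediXcan both additive and recessive inputs, with matching models and cutoffs for a fair comparison.
4. Look for shared signals with coloc.abf on both inputs, within ±5 Mb of any peak with P < 5×10⁻⁸. Accept PP.H4 > 0.8 with PP.H3 < 0.5.
5. When genes pass only recessively, rerun steps 1–3 on simulated null traits preserving relatedness to detect inflation, and apply empirical thresholds if it appears.

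The locus may yield no gene or several, including linked bystanders. Schedule those that pass for follow-up as candidates.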